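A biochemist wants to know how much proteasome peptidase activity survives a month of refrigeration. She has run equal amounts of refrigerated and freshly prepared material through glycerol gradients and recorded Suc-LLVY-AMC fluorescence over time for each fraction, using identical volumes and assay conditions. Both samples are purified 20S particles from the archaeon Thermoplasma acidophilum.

Each cleavage releases one AMC molecule. Within the linear range, a fraction's blank-corrected slope is therefore s = kv, where v is cleavage rate and k is fluorescence per unit product. Summing across each peak and dividing cancels k:

Retained activity = Σs(refrigerated) / Σs(fresh).

Such ratios become unreliable when used to infer PA28 or LMP7 loss in macrophages, where both proteins need blotting and conflicting reports call for local knockout checks. These archaeal particles contain neither protein, so she can report the ratio directly as surviving activity.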